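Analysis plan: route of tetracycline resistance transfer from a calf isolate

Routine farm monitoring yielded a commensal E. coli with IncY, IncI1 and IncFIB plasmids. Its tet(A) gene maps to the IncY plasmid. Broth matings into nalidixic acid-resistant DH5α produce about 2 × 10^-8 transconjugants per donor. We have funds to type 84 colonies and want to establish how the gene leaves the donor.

We will type 28 colonies each from counterselectable DH5α, HB101 and E. coli C, mated with the same four donor cultures, scoring tet(A) and every replicon. Rare transfer can yield different products in different recipients, even recA-deficient ones, so sampling DH5α alone could conceal a route. Because laboratories' findings vary, we will check for this by reporting each strain separately.

Each product will then be transformed into one plasmid-free laboratory host and mated again. Sharply increased transfer will suggest that an infrequent rearrangement preceded efficient conjugation. Undetectable transfer will suggest helper dependence.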